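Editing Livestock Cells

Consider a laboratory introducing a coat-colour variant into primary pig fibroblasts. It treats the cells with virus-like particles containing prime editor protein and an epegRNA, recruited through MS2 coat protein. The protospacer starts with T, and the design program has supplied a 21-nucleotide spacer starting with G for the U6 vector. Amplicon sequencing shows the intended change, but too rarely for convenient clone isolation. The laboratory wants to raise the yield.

The telling detail is the 21-nucleotide spacer combined with particle delivery. A G is customarily added to help U6 transcription, and cells that keep making editor and guide often tolerate it. Particles, however, deliver a small supply that is never renewed. The epegRNA tends to be limiting because it binds Cas9 less tightly than an ordinary guide. An overhanging G probably weakens loading further and may slow nicking. At some targets, expect it to cost roughly three- to fivefold in editing.

The first remedy is therefore to restore a length of 20 nucleotides.

1. Copy the 20 bases immediately upstream of the PAM, retaining the initial T. A protospacer that already starts with G would likewise be used unchanged.
2. Make a second design consisting of G followed by positions 2–20.
3. Inspect the software output, cloning overhangs and vector for any automatically added G.
4. Where possible, encode silent changes near the edit to evade mismatch repair. Place one MS2 hairpin in scaffold stem-loop 2, since extra copies can reduce editing. Keep these features identical across designs.
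5. Produce and concentrate both designs in parallel with the 21-nucleotide comparator.
6. Treat replicate cultures over a range of matched particle doses and sequence about three days later.
7. Divide indel-free, correctly edited reads by all aligned reads. Choose the spacer at doses below the plateau, where differences remain visible.

If the yield stays low, transfect fibroblasts with either guide plasmid or editor plasmid one day before treatment. Rescue by guide alone points to a guide shortage. Loading can be measured by RT-qPCR with primers spanning the spacer and 3′ extension, normalized to particle number from a capsid ELISA.

This advice rests on a few targets in cultured cells. Neither short design always wins, and starting bases may differ in transcription, so the comparison should be made at each new site.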